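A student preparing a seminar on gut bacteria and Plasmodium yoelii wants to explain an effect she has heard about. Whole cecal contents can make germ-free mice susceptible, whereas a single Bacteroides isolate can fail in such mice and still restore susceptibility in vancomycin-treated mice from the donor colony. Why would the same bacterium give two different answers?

1. What is the likeliest explanation?

The isolate probably needs partner bacteria that survive or regrow after vancomycin. Germ-free mice have none.

2. What else could explain it?

Dosing schedules may matter, or the drug may simply clear space while germ-free mice fail for another reason, such as immature immunity.

3. How should she investigate?

Give both recipient types the isolate or saline on one schedule, then run strain-specific fecal qPCR several days after dosing ends. If only nonresponders carry little, pursue failed engraftment. If loads match but responses differ, pursue community or host context.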